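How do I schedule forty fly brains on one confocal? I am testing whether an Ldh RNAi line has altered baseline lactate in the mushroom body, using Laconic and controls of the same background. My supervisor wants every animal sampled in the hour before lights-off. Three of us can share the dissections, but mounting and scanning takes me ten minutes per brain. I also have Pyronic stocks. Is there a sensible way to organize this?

Fix them and scan later. People assume that fixation wipes out a metabolite sensor's signal, but baseline genotype differences survive a short, cold treatment. Scanning forty live brains would take nearly seven hours and wreck your time matching.

Dissect in PBS and move each brain promptly, with equal delays, into ice-cold 4% paraformaldehyde. Choose one duration between 30 and 45 minutes. Rinse, mount identically, excite near 458 nm, unmix background, and calculate YFP/CFP per brain, keeping lobes separate.

A higher ratio means less lactate. Expect knockdown to raise it in γ lobes, suggesting that they normally make lactate, and to spare α lobes, where Ldh is scarce. Separate Pyronic flies should show the opposite γ shift, which argues against a shared artifact.

Also process fresh brains bathed in 40 mM lactate or PBS alone. Unless lactate lowers the Laconic ratio, you cannot interpret a null result. Storage is poorly characterized, so keep those controls with any slides held overnight in the dark at 4°C. This gives you relative levels only, and kinetics still require living tissue.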